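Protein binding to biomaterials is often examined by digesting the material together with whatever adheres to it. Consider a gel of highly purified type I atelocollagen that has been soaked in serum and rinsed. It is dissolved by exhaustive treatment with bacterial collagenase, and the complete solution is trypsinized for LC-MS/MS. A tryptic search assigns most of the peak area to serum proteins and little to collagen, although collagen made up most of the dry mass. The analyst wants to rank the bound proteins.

The weak collagen signal has the ordinary explanation. Collagenase reduces the triple helix to short fragments, most of which lack the ends required by a tryptic search.

This argument needs caution when a sample contains native basement membrane. In a complete digest of retinal vessel membranes, for example, collagen IV is still one of the largest signals. Its globular NC1 domains withstand collagenase and are the probable source. The present gel, however, consists of type I atelocollagen, which is almost entirely helical. Its globular propeptides were removed during maturation, and its telopeptides were largely removed during manufacture. No comparable domain remains to sustain the signal.

The analysis therefore proceeds conventionally. Sum the peptide areas for each protein, and exclude the scaffold collagen and the added enzymes. Use a gel that never met serum to identify background proteins. Express each remaining protein as 100 × its area / total serum protein area, and compare rankings across replicate gels. These percentages describe relative signal, and conversion to bound mass requires calibrated standards.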